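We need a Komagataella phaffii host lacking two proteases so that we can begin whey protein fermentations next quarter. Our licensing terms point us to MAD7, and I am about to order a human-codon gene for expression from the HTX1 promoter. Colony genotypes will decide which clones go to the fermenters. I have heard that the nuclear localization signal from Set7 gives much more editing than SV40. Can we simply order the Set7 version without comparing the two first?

Yes. Order it with a single Set7 signal at the C terminus. At GUT1 in this yeast, that choice takes human-codon MAD7 from a few percent disruption on average to more than half. A similar advantage at your protease genes is an inference from that locus, but a sensible bet for so cheap a change.

Spend the time you save on guides and genotyping. Choose at least two targets per gene beside TTTN motifs, for example with 21-nucleotide spacers in the first quarter of the coding region. Some guides do nothing, and other loci often edit far less efficiently than GUT1, so allow for generous colony picking.

Sequence each candidate before it goes near a fermenter. Roughly a third of MAD7-edited genes carry in-frame changes, which could leave a protease able to degrade your whey protein.

Also tell the supplier to leave the codons alone, since a host-optimized MAD7 can fail even with Set7. Place the human-codon Set7 order now, and advance only clones with frameshifts in both genes.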